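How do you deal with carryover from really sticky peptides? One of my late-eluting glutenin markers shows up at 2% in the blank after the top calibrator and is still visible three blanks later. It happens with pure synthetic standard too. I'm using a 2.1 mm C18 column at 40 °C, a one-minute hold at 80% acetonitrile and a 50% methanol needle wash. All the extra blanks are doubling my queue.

I'd strengthen both the column wash and the needle wash, as both are mild for a sticky glutenin peptide. The column is my first suspect, because one minute at 80% acetonitrile gives it only a column volume or two of cleaning.

Add three quick cycles between about 10% and 95% acetonitrile, holding for a minute or so at the top, then re-equilibrate. Cycling usually clears peptides better than one long hold. Raise the temperature to 60 °C if the column allows, and recheck your retention windows.

For the needle, try equal parts water, acetonitrile, methanol and isopropanol with 0.1% formic acid, washing for 10 to 15 seconds before and after injection. Follow any internal rinse with weak solvent to protect early peaks.

To locate what remains, inject the top calibrator and run the gradient twice within that method, without another injection or valve movement. A peak in the second gradient implicates the column or flow path. If that is clean but the next injected blank isn't, clean or replace the needle seat and rotor seal. Also try a fresh blank vial, since a reused one can become contaminated. For stubborn column carryover, replace the guard, then try a C8 or wide-pore phase.

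Meanwhile, run samples from low to high and keep blanks for after the high ones. Aim for carryover below 20% of your lowest calibrator's response. Lowering the top calibrator and diluting the occasional high sample is often the cheapest way there.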